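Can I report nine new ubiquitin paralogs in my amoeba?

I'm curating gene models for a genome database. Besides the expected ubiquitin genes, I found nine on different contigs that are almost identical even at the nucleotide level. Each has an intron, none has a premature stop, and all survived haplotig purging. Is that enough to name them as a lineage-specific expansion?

Not yet. One gene in a large DNA virus integrated nine times could look exactly like that, intron included. Align the flanks and extend a consensus of the shared sequence until you reach its ends, possibly hundreds of kilobases away. Run profile searches for viral polymerase, capsid and envelope genes. Then estimate the unit's copy number by dividing its total nonoverlapping matched length in the assembly by its own length. If it is viral and occurs about nine times, confirm which genes lie inside it. Label those virus-borne and exclude them from your paralog count.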